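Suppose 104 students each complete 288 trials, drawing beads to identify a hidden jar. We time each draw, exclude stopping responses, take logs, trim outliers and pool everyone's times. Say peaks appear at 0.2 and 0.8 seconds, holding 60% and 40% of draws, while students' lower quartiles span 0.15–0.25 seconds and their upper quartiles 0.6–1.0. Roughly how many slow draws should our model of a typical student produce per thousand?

The first thing I would check is whether pooling has manufactured the two peaks. If some students were always fast and others always slow, the 60:40 mixture might describe nobody. But a consistently fast student would have an upper quartile near the fast peak, and a consistently slow one would have a lower quartile near the slow peak. Your students all have at least a quarter of their draws at or below 0.25 seconds and a quarter at or above 0.6. Broad, single-peaked distributions with such similar quartiles would also tend to pool into one broad hump. The natural reading is that individuals produce both kinds of draw.

Pooling also gives more weight to students who draw more beads, and they may be the quicker ones. The quartiles only confine each student's slow share to roughly 25–75%, so the typical share need not be exactly 40%. Still, a large shift would require draw counts to vary widely and track that share closely. As a rough illustration, a 50% coefficient of variation in counts, a ten-point standard deviation in slow share and a correlation of −0.5 would shift the average by only 2.5 points.

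The other processing steps look benign. Taking logs changes peak heights and shapes but preserves the fraction of draws on either side of a given time. Ordinary trimming might remove more long pauses than quick presses, but should move the share by only a point or two. Excluding stopping responses means that the final decision cannot be supplying the slow peak.

Your typical student should therefore produce roughly 400 slow draws per thousand retained, non-stopping draws. Model this as a mixture within each person, with about 40% of draws around 0.8 seconds and 60% around 0.2 seconds, letting the proportion vary somewhat between students.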